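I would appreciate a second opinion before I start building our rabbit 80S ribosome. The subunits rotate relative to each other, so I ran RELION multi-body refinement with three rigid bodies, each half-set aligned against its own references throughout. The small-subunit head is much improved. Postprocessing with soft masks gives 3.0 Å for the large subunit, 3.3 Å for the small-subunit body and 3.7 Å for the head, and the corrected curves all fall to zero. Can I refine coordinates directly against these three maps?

The natural first move is to build into each body's postprocessed map at its local resolution, and here that is right.

Motion-compensated maps need extra care when one learned deformation model is used to reconstruct both halves, as in 3D Flex. That model may introduce shared noise, which can show in the unmasked FSC while a tightly masked curve looks fine. Your half-sets were aligned against their own references, with no deformation model linking them. The corrected curves therefore have their normal gold-standard meaning, and you need no separate control refinement.

Estimate local resolution for each body, sharpen, and dock the corresponding part of a known ribosome structure. Rebuild and refine each part against its own map, placing side chains and bases where the density supports them. Take the customary care at body boundaries, where neighboring density is blurred. Then validate geometry, calculate a model-map FSC for each body, and deposit all three maps with their half-maps and masks.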